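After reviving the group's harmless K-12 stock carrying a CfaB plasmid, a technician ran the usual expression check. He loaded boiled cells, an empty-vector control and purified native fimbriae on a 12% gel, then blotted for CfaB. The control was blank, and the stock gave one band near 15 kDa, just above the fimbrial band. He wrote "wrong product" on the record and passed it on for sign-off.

These bands form as CfaB travels through the gel along with everything else loaded, and whole-cell material can slow it. A slightly high band therefore cannot justify his verdict. The first gel needed fimbriae mixed into empty-vector lysate before sample buffer, at matching cell equivalents and similar band strength. He should repeat his three lanes with that fourth one beside the stock. If those two bands align and the control stays blank, expression is confirmed. The shift's size is poorly established, so he should set his tolerance from repeat runs.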